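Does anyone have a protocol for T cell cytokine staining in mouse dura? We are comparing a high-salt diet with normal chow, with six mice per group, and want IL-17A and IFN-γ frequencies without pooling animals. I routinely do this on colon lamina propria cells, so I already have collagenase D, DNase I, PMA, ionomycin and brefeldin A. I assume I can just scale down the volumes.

Put the whole dura into stimulation medium before it sees any enzyme. Your colon workflow isolates cells first, but doing that with dura reportedly gives substantially worse viability. One dura holds few T cells, so losses make your frequencies less precise and could distort them if certain cells die preferentially.

Lift the membrane from the skullcap in ice-cold PBS, keeping it in one piece. Cover it with RPMI plus 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A diluted as the supplier directs. Leave it for 4 hours at 37°C under 5% CO₂.

Now move it into 1 mL of RPMI plus 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. I would add brefeldin A here too, because secretion can resume without it. I would also spin the leftover stimulation medium and combine that pellet with the digested cells. Neither extra has been tested.

Break up the tissue by vortexing and firm pipetting, put it through a 70 µm mesh, and give it two cold PBS washes. In a V-bottom plate, stain for dead cells and surface markers, then fix, permeabilize and add your cytokine antibodies.

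Treat these amounts as working values. Digesting first can still work, and the claim of better survival comes from a single lab without numbers attached. Before using your diet cohort, process a few matched duras each way with the same reagents. Compare viability, cytokine signal over an intact dura kept in brefeldin A alone, and total live CD4+ cells, since cells that have fallen apart never register as dead.

Carry on stimulating colon cells in suspension, and remember that any gut versus dura comparison will also involve two different preparations.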